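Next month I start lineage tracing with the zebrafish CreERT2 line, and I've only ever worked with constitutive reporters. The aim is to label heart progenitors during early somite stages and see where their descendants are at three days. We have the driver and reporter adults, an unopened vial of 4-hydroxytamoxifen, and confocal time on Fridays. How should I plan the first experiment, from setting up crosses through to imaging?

Make the first run a small dose pilot. Set up crosses Monday evening and pull dividers Tuesday morning, so Friday is day three. At 28.5°C, somites begin just after 10 hours, which means an evening treatment. Use several pairs, since only a quarter of embryos from two heterozygotes carry both transgenes.

Beforehand, dissolve the 4-hydroxytamoxifen at 10 mM in ethanol, wearing gloves, and freeze single-use aliquots in the dark. Heating an aliquot at 65°C for ten minutes before use helps restore activity lost in storage.

Treat about 40 embryos each with 5 µM, 10 µM or 0.1% ethanol alone in E3, protected from light. The ethanol group reveals leaky recombination. Start at tailbud, because recombination lags, and stop at about ten somites with three washes and a fresh dish. Overnight treatment is easier and labels more cells, but blurs your time window.

Add 0.003% PTU at 24 hours to block pigment, and screen for carriers on Thursday. On Friday, anesthetize in 0.016% tricaine and mount in 1% low-melting agarose with the heart toward the objective. Stop the heartbeat with about 20 mM BDM just before taking stacks at 20x in 2 µm steps.

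If labeling is sparse, lengthen the pulse. If you want separate clones, drop toward 1 µM or below.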